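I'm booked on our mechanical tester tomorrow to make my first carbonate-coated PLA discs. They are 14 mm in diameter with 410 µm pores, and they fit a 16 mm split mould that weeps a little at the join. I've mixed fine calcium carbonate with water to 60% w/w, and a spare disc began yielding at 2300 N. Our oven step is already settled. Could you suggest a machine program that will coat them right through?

Most people would borrow a compression test program, creep down at about 1 mm/min and trust the final load. Unfortunately, that can give a convincing force curve and an almost uncoated disc. Your mould weeps, so the slurry probably has time to turn into a stiff cake before entering. Large pores do not protect against this.

Program a single displacement-controlled move at 160 mm/min, ending at a force comfortably below yield. For your discs, 1800 N is a sensible start, giving about 9 MPa over the bore. Keep within 100–200 mm/min throughout, with no slow final approach. Going faster is unlikely to add coating.

Run a sacrificial disc with slurry first and read the true peak. If it is too high, command an earlier stop at the same speed.

Take the discs through your oven step still buried in powder, then cool them, give them 30 minutes of sonication in water, and dry them. Because this advice rests on early observations, press one disc slowly as well, and compare its weight gain and cut interior with the others.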